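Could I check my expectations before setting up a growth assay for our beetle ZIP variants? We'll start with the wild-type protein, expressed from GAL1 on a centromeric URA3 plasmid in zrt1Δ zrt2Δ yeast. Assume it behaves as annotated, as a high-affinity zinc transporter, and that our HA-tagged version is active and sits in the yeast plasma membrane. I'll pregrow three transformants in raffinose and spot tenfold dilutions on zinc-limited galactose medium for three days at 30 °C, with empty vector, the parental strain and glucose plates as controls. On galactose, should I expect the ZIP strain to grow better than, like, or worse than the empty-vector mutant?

Your mutant lacks both main zinc uptake systems, so on limiting medium its growth is restricted by zinc entry. Given an active, high-affinity transporter at the plasma membrane, the question is whether anything in these conditions would cancel the benefit of restoring that entry.

The promoter deserves a thought, because Gal4 itself needs zinc to bind DNA, and severe starvation could weaken induction enough to make a working transporter look inactive. However, the cells arrive with zinc from pregrowth, raffinose leaves GAL1 ready for rapid induction, and any transporter made early improves the supply. On a plate that supports the parental strain, I would not expect this to prevent rescue.

Strong expression could also be harmful, through membrane protein burden or unregulated zinc uptake. A centromeric plasmid keeps the gene dose modest, though, and overload is unlikely when external zinc is scarce and vacuolar storage is intact. Some burden might leave your strain short of the parent, but it should be small beside the handicap of the empty-vector mutant.

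Growth could, on the other hand, appear without any help from your protein. Stored zinc supports several divisions, and lower-affinity routes such as Fet4 remain, so the densest empty-vector spots may show a film or some real growth. Both strains share those sources, and forming colonies at the higher dilutions demands sustained uptake. Three transformants guard against a chance suppressor, while the glucose plates show whether the advantage depends on induction. Galactose will slow everything somewhat, but your parental control shows what three days can deliver.

You should expect the ZIP strain to grow better than the empty-vector mutant on zinc-limited galactose, most visibly in the more dilute spots, with the two looking similar on zinc-limited glucose. Under your assumptions I am quite sure of the direction, although the rescue need not reach parental levels. Set up the assay as you have described it.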